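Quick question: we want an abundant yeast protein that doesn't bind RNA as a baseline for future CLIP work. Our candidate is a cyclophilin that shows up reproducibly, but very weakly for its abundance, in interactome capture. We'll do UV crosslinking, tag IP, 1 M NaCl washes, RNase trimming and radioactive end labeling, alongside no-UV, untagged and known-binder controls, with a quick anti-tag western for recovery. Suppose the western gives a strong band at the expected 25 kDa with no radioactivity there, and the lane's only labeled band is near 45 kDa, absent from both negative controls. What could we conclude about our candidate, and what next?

A strong western band at 25 kDa shows that the main form of the cyclophilin was recovered, and the lack of label there argues that this form crosslinks poorly to RNA, assuming the known binder worked. The 45 kDa signal still needs an owner. Its absence without UV argues against direct protein phosphorylation during labeling, and its absence from the untagged sample argues against ordinary bead background. Well-trimmed RNA usually adds only a few kilodaltons, while incomplete digestion tends to give a smear, so RNA alone is a less likely explanation for a discrete 20 kDa shift.

It is tempting to blame a co-purifying RNA-binding protein and clear the candidate. That is plausible, since some complexes survive 1 M NaCl. But it assumes that all the cyclophilin runs at 25 kDa. A SUMO conjugate or a doubly ubiquitinated form could run near 45 kDa, as might a covalent dimer. If that minor form binds RNA, radiolabeling could readily detect it while a quick western misses it. A small binding subpopulation would also explain reproducible capture that is weak relative to total abundance.

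Both explanations predict dependence on UV and the tag, so the present controls cannot separate them. A longer western exposure would not settle it either, because another blank could still reflect sensitivity. What distinguishes them is whether the labeled RNA is covalently attached to a species containing the tag.

For now, I would conclude only that the predominant form shows no detectable crosslinking. I would repeat the experiment with a split lysate, heating half in SDS and reducing agent, then diluting it for the IP, with the known binder treated likewise. If the 45 kDa signal disappears while candidate recovery and the known binder's signal hold up, an associated protein is the likely source, and the cyclophilin is a reasonable baseline under those denaturing conditions. If it persists, a form of the candidate probably contacts RNA, and I would choose another protein.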